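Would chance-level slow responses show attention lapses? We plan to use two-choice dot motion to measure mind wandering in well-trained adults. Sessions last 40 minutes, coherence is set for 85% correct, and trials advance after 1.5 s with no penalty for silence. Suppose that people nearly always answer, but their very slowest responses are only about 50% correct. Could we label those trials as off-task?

Best answer: Those responses sit just ahead of a cutoff that everyone has rehearsed. Under that condition, fully attentive people may guess, probably because the amount of evidence they insist on shrinks with the time remaining. Your slow trials could simply be those on which the dots stayed ambiguous, so labelling them off-task would inflate your lapse rate.

An unpenalized window can by itself yield rare omissions and a gradual decline to chance at the deadline, even with easy stimuli. Labs have had mixed results, so test that explanation. Estimate accuracy at 1.5 s with a piecewise logistic fit, and see whether a model with rising urgency predicts both that value and your omissions better than fixed bounds, allowing drift variability in each. If it does, don't count late errors as lapses without independent evidence, such as thought probes.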